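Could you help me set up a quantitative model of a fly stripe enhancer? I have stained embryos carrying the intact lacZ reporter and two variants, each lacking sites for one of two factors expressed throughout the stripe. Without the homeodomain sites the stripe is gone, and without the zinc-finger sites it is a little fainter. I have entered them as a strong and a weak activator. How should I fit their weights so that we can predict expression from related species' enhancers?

Before fitting, build a reporter lacking both sets of sites, because your signs are unresolved. The homeodomain sites may block repression through the zinc-finger sites, which would then look unimportant when mutated alone. Stain all four lines together and normalize to a co-stained reference.

If the double mutant is clearly brighter than the homeodomain mutant, model a repressor whose action the homeodomain sites inhibit, allowing that they may also activate. If it stays blank, activation remains plausible, though an untested repressor is possible. These models can predict opposite outcomes for species that have lost both sets.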